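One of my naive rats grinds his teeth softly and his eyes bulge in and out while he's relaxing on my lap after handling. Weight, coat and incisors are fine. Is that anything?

That is normal, and in this setting it almost certainly means he is content. The soft grinding is called bruxing, and the eye movement is called boggling. Part of a rat's jaw muscle runs through the eye socket behind the eyeball, so vigorous grinding makes the eyes pulse in and out.

Rats also brux when stressed or in pain, but then you would expect a tense or hunched posture, narrowed eyes, a rough coat or weight loss. An eye that stayed bulging, especially on one side, would be worth showing to the vet. A relaxed rat with good weight, coat and teeth needs nothing, so keep him in the study and carry on handling him as you are. If you do any facial testing, just wait for a bout to finish before applying the stimulus.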